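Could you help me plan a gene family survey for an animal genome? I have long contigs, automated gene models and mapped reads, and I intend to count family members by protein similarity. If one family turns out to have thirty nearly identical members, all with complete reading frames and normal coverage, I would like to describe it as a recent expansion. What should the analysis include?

Hold the thirty as provisional until you know what surrounds them. In whiteleg shrimp, a large DNA virus sits in the genome in multiple copies and carries host-like genes, complete with conserved domains and predicted introns. These appear to swell the counts of two host families. How often that happens in other animals is not established, but your present criteria would let such genes through. Viral genes can have complete reading frames, and insertions assembled separately can each have normal coverage.

First, align the contigs carrying your copies with one another to find the full extent of what they share. Allow for hundreds of kilobases.

Next, run protein and profile searches across that shared stretch. A glance at the flanks can miss a virus, because nearby genes may also look like the animal's own and core viral proteins can be very divergent.

Then sort the copies. Those amid several genes of a large DNA virus, such as its polymerase, capsid and envelope genes, are virus-borne. Those in distinct, ordinary host DNA go into your paralog analysis. Those with too little flanking sequence stay unassigned.

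If you find a virus, I would first try to rebuild it. Make a consensus of its genomic BLASTN matches, extend that to both ends, and divide the total matched length by the consensus length. This estimates how many copies' worth the assembly holds, which you can set against your gene count. Counting matches above 95% identity to the consensus works for the recent shrimp insertions.

Is this sure to work? You can rely on the principle that a copy inside a virus is no evidence of the host duplicating its own gene. The reconstruction is only worth a try, and its number may differ from the gene count because parts of a virus can be unevenly represented. Assign every gene by where it lies, report viral copies separately, and base any expansion claim on the copies in host DNA.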